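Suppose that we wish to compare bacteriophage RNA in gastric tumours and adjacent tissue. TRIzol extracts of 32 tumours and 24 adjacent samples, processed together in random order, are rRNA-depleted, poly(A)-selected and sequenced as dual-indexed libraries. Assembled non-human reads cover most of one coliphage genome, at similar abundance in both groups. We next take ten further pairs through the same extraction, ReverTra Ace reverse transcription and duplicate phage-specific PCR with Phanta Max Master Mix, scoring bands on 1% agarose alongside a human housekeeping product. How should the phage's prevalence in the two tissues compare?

The obvious expectation is similar prevalence in both tissues, since the sequencing gave similar abundance. But equal abundance in samples processed together is also what contamination produces. The stomach usually holds few E. coli, and poly(A) selection should discard most phage RNA, so recovering most of a single coliphage genome is suspicious.

There are two likely laboratory sources. Illumina's PhiX control is itself a coliphage genome, and its reads can be misassigned to samples, although dual indexing reduces this. Reagents, including enzymes made in E. coli, can also carry phage nucleic acid. If the source is PhiX, the ten new pairs should be negative. If it is a shared reagent, both tissues should give bands at similar rates, seemingly confirming the finding. Neither duplicates nor the housekeeping product would expose that.

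We should compare the assembly with PhiX and run extraction blanks, water through reverse transcription, and no-RT and no-template controls. Contamination is the likelier reading, and matching band frequencies would not establish prevalence in either tissue.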